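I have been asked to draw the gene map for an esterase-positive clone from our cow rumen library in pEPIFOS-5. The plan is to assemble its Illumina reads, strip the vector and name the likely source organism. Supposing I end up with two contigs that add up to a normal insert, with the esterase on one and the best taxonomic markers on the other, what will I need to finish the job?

My instinct would be to draw a dashed line between them. But in this vector, with rumen DNA, two unjoinable contigs can be two separate inserts on one circle, with two full backbones between them. A total a little over 30 kb doesn't exclude that. I could be naming my esterase's owner from another organism's genes. Ligation might build these circles, or two fosmids might fuse in the cell. Neither idea has been tested, and my next move is the same regardless.

The essential job is to get long reads, so I'll book the MinION and assemble the whole circle with the vector left in. I want individual reads that start in one insert, cross an entire backbone and finish in the other.

Then I'll confirm the assembly by digestion, picking an enzyme that cuts the inserts and spares the vector. If I cut inside the vector, a double circle and two separate fosmids could give me identical bands.

While waiting, I can restreak the clone and count contig ends adjoining vector in its untrimmed short-read data. A known single-insert clone will be my control and should show two. If mine shows four, I'll treat the contigs as unlinked, although that count won't tell me whether I have one circle or two. If just one end of each touches vector, with good coverage at all four ends, one interrupted insert is likely. I'd confirm that by sequencing a PCR product across the gap.

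Should vector separate the pieces, I'll annotate and classify each independently, then subclone to see which gives the esterase activity. Should reads or the PCR product join them with no vector between, I'll draw one map. Until then, I'm drawing two and writing "linkage unknown" underneath.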